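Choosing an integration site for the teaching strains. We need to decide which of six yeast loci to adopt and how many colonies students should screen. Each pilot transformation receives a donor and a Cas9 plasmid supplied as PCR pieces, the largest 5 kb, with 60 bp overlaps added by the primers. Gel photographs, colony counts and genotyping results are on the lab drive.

The usual approach ranks sites directly by edited fraction, but that fraction also reflects plasmid assembly. A long piece can look full-sized yet lack its overlaps, yielding colonies without Cas9 and making good sites seem poor.

1. Order roughly 20-base primers for the very tips of every piece. The tailed primers would repair the defect and conceal it.
2. Re-amplify the purified, diluted pieces. Run a blank to detect contamination and a finished plasmid, if available, to show that the primers work.
3. Where only the plasmid amplifies, remake the piece from its original template with another enzyme, such as PrimeSTAR GXL, and retest. Usable ends can outweigh a higher error rate.
4. If anything was remade, repeat the pilots with about 50 fmol per plasmid piece and 500–1000 ng per donor. Support for this remedy is narrow, so compare old and new preparations.
5. Rank sites by p, edited colonies divided by colonies tested, since growth alone proves little.
6. Have students screen ln(0.05)/ln(1 − p) colonies, rounded up, because this gives a 95% chance of finding an edit.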